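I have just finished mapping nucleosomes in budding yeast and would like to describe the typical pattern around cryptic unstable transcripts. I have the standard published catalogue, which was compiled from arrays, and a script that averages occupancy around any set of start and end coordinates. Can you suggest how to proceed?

Retest every entry for stabilisation before averaging. Using replicated, strand-specific RNA-seq matching your strain and conditions, normalise coverage per ten million mapped reads and compute (rrp6Δ + 1)/(wild type + 1) at each position. Sustained elevation of roughly twofold or more confirms an entry, while low coverage leaves it unresolved.

Run your script separately on the complete, confirmed and unconfirmed lists, and describe the class from the confirmed one. Stable transcripts have 3′ nucleosome depletion, so a misclassified minority can give the catalogue average a dip that does not represent its true members.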